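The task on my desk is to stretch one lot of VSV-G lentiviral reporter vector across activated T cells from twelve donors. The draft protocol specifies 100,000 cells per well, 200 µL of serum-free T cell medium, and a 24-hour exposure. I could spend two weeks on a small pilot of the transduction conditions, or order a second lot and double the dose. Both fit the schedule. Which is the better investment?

Buying more treats particle number as the only thing I can adjust. Yet the particles have to bind cells in a liquid that was developed for nutrition. If its physical properties make binding unproductive, I will waste much of the second lot along with the first.

My medium should be around 0.8 centipoise (cP). In primary NK cells, raising that to 3 cP with methylcellulose increases baboon-envelope (BaEV) transduction roughly five- to eightfold without apparent harm, possibly by lengthening receptor contact. VSV-G barely benefits there, because its receptor is scarce, but activated T cells do express it. Early evidence suggests that they respond too, so I might be ordering vector that I don't need.

I'll run the pilot, since the gain in my cells is uncertain. I will calibrate a 3% stock of roughly 56 kDa methylcellulose at 37°C, then compare unthickened medium with final viscosities of 1.5, 3 and 6 cP in three donors, expecting any peak near the middle. I'll keep the dose low so that saturation can't hide a difference, and omit enhancers, which are redundant in thickened NK cultures. After washing at 24 hours, I'll wait until day nine and let the counts of viable positive cells decide whether one lot is enough.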